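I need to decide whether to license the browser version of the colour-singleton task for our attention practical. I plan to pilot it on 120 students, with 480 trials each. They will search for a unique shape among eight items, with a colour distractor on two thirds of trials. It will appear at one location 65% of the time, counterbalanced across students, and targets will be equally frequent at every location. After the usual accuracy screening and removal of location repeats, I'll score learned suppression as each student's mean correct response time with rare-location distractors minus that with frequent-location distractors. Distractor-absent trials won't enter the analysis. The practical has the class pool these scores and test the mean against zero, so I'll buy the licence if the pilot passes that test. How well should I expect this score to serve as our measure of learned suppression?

Your design gives each student about 208 frequent-location and 112 rare-location trials before exclusions. Removing location repeats will cut the frequent set most, but should leave roughly a hundred trials in each condition. A difference between two such means will be noisy for any one student, which would matter if you wanted to rank students or correlate their scores with something else. Your class will only test the pooled mean, and across 120 students the trial noise should shrink to a few milliseconds, against an effect I would expect to be in the tens.

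Putting the distractor in one place so often also makes it repeat there, which can speed responses without lasting learning. Your exclusion removes the strongest part of that. Some influence of earlier trials may remain, but accumulated experience of a location is close to what you mean to demonstrate. Counterbalancing deals with some screen positions being easier to ignore, and browser and keyboard delays should largely cancel because both conditions are mixed together on the same machine.

The distractor also occupies a place that the target cannot. When it is at the frequent location, the target is never there, whereas on rare-location trials the target sometimes is. If students suppress that location, they will be slower to find those targets, and your score will grow. It therefore combines reduced distraction with some cost to target processing. Both follow from suppressing the same location, however, so I would not expect this to create an effect where no spatial bias had been learned.

Distractor-absent trials would help separate those two contributions and show the overall cost of a distractor, but your practical needs neither. Subtracting the same absent baseline from both means would leave the score exactly as it is.

I am fairly confident that the score will serve well as a class-level measure of learned suppression, and the pilot tests the same thing that the students will. Run it as planned, and buy the licence if the mean is reliably above zero.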